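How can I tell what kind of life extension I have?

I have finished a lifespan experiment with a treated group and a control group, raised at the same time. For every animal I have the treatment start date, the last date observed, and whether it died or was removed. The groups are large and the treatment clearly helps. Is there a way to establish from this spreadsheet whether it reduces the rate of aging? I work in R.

Your death times come from one set of animals, of varying frailty, living under one history of food, housing and handling. Those circumstances influence when deaths fall, and you have sampled them once.

People usually fit the Gompertz hazard, a·exp(bt), and declare slower aging if b drops significantly. But log HR(t) = Δlog(a) + Δb·t, so a given benefit can be shared between the terms in many ways. A surplus of early treated deaths resembles slower aging, and a shortage resembles faster aging. Even with hundreds per arm, a new cohort can match your hazard ratio and contradict your split. A cage bootstrap won't warn you.

So this spreadsheet cannot settle it. Here is what I would do.

1. Present survival curves and the Cox hazard ratio as the main finding.
2. Keep animals alive at treatment onset and measure t from then in both groups. Load flexsurv and run `flexsurvreg(Surv(t, event) ~ group, anc = list(shape = ~group), data = d, dist = "gompertz")`.
3. Show baseline hazard (the rate, a) alongside doubling time (ln(2)/b, where b is the shape), each with its interval.
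4. Draw the fits over the Kaplan–Meier curves. Refit with delayed entry, then with the longest lives censored. If a and b move oppositely, think of compensation before biology.
5. Whatever the P value, conclude only that survival improved and that the split is unconfirmed.
6. Most importantly, obtain an independent cohort and give it its own fit. Compare slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and baseline effects the same way. Apply a label only when the effect reappears with comparable direction and size. Saying that the other parameter stayed put requires tight intervals around zero.

The evidence here is narrow, coming from female mice under differing husbandry. It doesn't establish how common the failure is, or whether conditions or fitting cause it, and these checks are unvalidated precautions. Large replicated experiments may well justify a label.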